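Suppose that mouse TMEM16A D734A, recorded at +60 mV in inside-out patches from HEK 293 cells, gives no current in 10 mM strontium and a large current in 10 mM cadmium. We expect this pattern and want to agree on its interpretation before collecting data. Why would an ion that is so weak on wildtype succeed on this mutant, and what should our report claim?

D734A reaches the membrane and can open, but its activation by strontium is impaired while millimolar cadmium remains effective. Why cadmium is spared is unsettled. It often needs only about four ligands, against six or more, and so may tolerate losing an acidic side chain. Alternatively, it may use a separate low-affinity site. No introduced cysteine is required. The response cannot separate faulty binding from faulty gating. We will apply 10 mM chelator-free CdCl₂ to the cytoplasmic face at +60 mV and report responding patches as containing functional channels, without assigning a mechanism.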